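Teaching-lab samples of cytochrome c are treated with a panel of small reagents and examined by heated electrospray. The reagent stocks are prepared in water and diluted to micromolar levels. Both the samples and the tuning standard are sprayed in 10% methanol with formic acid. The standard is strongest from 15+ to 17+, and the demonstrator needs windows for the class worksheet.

1. Compare the solvents. Spraying 5–15% DMSO can lower charge even in acid, although results vary by lab and need checking with a matched control. These stocks are aqueous and the spray solvents match, so that concern does not apply.
2. Keep 15+ through 17+, because the standard represents the samples.
3. Calculate m/z = M/z + 1.007. Include the heme in the average mass, since cytochrome c binds it covalently.
4. View one full sample spectrum as usual, to confirm that these states give the largest sum and include the tallest peak.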